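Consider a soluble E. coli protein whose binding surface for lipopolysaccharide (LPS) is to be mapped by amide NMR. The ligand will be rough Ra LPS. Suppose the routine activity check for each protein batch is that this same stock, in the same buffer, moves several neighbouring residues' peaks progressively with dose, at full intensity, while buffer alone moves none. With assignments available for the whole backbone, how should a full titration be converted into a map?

A peak's position reflects its nucleus's surroundings. When free and bound protein exchange rapidly, with a fraction f bound, the position is their weighted average:

δobs = (1 − f)δfree + fδbound.

Subtracting the free position gives:

Δδ = f(δbound − δfree).

A map therefore requires enough bound protein to move peaks, and peaks that remain visible. With soluble E. coli LPS transport proteins, rough LPS can show no binding even in detergent, which makes smooth LPS a sensible first choice for an untried titration.

Here, however, the batch check already supplies clustered, dose-dependent shifts with retained intensity and a clean buffer control. Both requirements are met, so there is no reason to change ligand.

Combine the two dimensions, scaling nitrogen for its wider shift range:

Δδcombined = √[ΔδH² + (0.14ΔδN)²].

For a single site, f is common to all residues at a given dose, so larger values mark greater changes in local environment. Because LPS aggregates, its total concentration does not give the available ligand concentration, and should not be used to fit a Kd.

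Titrate the Ra stock as planned, select shifts above two standard deviations, and map their clusters onto the structure.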